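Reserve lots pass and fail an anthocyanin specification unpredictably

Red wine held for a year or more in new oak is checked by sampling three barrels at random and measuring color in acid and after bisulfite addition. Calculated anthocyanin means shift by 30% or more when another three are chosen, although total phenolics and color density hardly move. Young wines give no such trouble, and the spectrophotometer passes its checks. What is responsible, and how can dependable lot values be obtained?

The likeliest cause is variation between barrels, magnified by the calculation, which three samples cannot average out. In older wine the assay subtracts two similar numbers, so modest differences in either reading can give a barrel CV of 30 to 50%, even within one cooperage, while color and total phenolics hardly vary. Uneven oxygen uptake may contribute. Young wines have had little time to diverge and leave a much larger difference to measure.

To confirm this, test ten to twelve barrels individually in duplicate. Close duplicates with widely separated barrels indicate a sampling problem, which extra replicates cannot fix. Poor duplicates call for centrifuging, fresh bisulfite and a fixed time in acid, three to four hours for the Somers method. Inspect unusually low barrels for bad bungs, depleted SO2 and Brettanomyces.

For a dependable value, draw equal volumes at mid-depth from every barrel, before topping, and analyze the mixed composite in triplicate. Better still, test the assembled tank. For very large lots, sample across coopers and cellar positions. If the barrel CV is 40%, three barrels give roughly ±100% at 95% confidence, and it takes about 30 to reach ±15%. Before committing to that many, try HPLC or the pH-differential assay on the same samples. They may scatter much less, but confirm that in your wine and reset the limit for the new method.

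The specification also deserves review, since a limit based on young wine penalizes normal maturation. Color density and bisulfite-resistant pigment are better release criteria for reserve lots.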